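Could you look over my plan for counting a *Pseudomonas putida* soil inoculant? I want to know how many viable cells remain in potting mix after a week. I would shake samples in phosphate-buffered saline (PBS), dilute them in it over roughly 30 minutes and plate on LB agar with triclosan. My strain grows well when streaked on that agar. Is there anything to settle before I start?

A healthy streak doesn't demonstrate full recovery. In *Pseudomonas aeruginosa*, which resists triclosan, PBS handling lowers counts on LB-triclosan agar. For your species, that is a risk to test. Process spiked mix in PBS and in LB, with your real timing, in three independent runs. Plate full dilution series on your agar and on triclosan-free Vogel–Bonner minimal (VBM) agar. Confirm that VBM recovers your pure strain as well as plain LB does and suppresses the background in uninoculated mix. If counts agree and fall tenfold per dilution, keep your protocol. If triclosan counts drop, use VBM once it passes both checks.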